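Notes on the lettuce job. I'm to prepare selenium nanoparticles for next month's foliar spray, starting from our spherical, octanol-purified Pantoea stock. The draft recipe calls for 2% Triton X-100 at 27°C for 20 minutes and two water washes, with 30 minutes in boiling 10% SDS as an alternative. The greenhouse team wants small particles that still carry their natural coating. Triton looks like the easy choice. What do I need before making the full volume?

They're asking for two properties, and I can't infer one from the other. Triton should leave more coating than boiling SDS, but it can also leave more aggregates. Switching to SDS wouldn't settle it. Different labs get different answers even from the same strain, ranging from no real size change to stepwise growth as the cap goes, with no known explanation. I need numbers for our own stock.

I'll set up four small tubes: untreated, water-only, Triton and SDS. The last three get the same spins and rinses.

For dispersion, I'll take diameter, polydispersity and zeta potential in water, then scan several electron microscope fields, since one field of single particles could miss clusters elsewhere.

For coating, I'll spin at 16,000 g for 20 minutes, resuspend in water, and measure lipid, protein and carbohydrate per milligram of dry particles.

Should the water-only particles grow, I'll work on my pelleting and resuspension first. A detergent stays in the recipe only if the scattering readings get no worse and enough coating remains. If I can't book the instruments in time, I'll make the spray without either detergent.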